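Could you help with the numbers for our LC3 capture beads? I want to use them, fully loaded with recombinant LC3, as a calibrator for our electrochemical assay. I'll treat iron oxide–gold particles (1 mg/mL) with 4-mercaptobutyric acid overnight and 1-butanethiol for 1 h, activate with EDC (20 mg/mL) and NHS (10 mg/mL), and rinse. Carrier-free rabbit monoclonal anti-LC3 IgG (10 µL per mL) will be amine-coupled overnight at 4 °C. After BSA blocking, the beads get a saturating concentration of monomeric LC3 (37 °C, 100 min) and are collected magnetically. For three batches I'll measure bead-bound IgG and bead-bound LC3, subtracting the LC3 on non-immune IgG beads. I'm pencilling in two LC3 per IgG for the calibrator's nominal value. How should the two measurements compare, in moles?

Your figure of two comes from native IgG in solution, where both arms are intact, mobile and accessible. Using it for beads assumes those properties survive immobilisation. EDC/NHS coupling is good at attaching protein, but it doesn't choose an orientation. Lysines cover both Fab and Fc, and the reactive N-termini lie close to the binding sites. Some antibodies will therefore land with an arm against the gold, be modified near a binding site, or be crowded by neighbours. All still count as bound IgG.

To get near two, almost every arm would have to escape this, whereas random coupling commonly loses half or more of the sites. Saturating LC3 can compensate for weakened affinity, but it cannot fill a blocked site. LC3's small size, about 15 kDa, helps only with partial crowding. Your non-immune beads correct for nonspecific adsorption, without correcting for inactive antibody.

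Dissociation during washing could lower the ratio further. That should be minor with a tight monoclonal and brief washes, but could matter if you store loaded beads in LC3-free buffer.

Expect well under two moles of LC3 per mole of IgG, roughly 0.2 to 1, with some variation between batches. Your pencilled value would then overstate the calibrator, and results assigned from it, by roughly two- to tenfold. Assign each batch its measured, background-subtracted LC3 content after the final wash, and use the LC3-to-IgG ratio as a check on coupling quality.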